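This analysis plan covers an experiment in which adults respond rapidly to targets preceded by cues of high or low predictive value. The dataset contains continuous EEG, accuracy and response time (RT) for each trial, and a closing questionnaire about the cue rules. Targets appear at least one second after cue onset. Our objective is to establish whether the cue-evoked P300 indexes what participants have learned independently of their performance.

We will compare cues at matched RTs, then compare speeds within one cue. A simple condition difference may understate knowledge, because informed participants do not always act on it.

Amplitude will be the parieto-occipital mean at 300–600 ms for cues preceding detected targets. Analyses will be stratified by phase and reported awareness.

Within participants, each low-probability trial will receive the temporally nearest unused high-probability trial inside an RT tolerance of 5, 10 or 15 ms. The matched effect is mean(high − low). The speed effect is mean(fast − slow), pairing the outer RT thirds of high-probability trials. Both will be compared with the unmatched difference using participant-clustered intervals.

A vanishing matched effect, with a speed effect resembling the original, will be read as proactive cue use, leaving the questionnaire to measure knowledge. Persistence at all tolerances will support cue sensitivity beyond speed. Unaware participants will serve as an alertness control.

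We will report residual RT imbalance and pairs per person, since matching favours those who ignore cues. Because the literature is inconsistent, analysts must verify the pattern here. Neither contrast establishes causation.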